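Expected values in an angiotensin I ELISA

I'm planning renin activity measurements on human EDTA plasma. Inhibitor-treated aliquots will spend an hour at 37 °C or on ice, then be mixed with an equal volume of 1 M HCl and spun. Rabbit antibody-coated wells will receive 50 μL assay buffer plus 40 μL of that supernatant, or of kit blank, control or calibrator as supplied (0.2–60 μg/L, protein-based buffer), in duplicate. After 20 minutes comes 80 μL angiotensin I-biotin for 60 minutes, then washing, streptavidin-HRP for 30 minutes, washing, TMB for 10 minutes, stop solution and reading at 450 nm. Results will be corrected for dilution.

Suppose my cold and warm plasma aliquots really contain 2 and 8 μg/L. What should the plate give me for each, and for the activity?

After twofold dilution, your supernatants should contain 1 and 4 μg/L, both within range. Reading them correctly requires the antibody to behave alike in samples and calibrators. Residual plasma components might cause a modest bias, but the much larger difference here is the acid, which is never neutralised.

Each supernatant is roughly 0.5 M HCl, so 40 μL delivers about 20 μmol. That gives about 0.2 M acid initially and 0.1 M after adding tracer. Ordinary assay buffers can absorb only a few micromoles in these volumes, leaving the pH around 1–2, where antibodies barely bind. Little angiotensin I-biotin will be captured, and in a competitive assay, weak colour reads as high concentration. The unacidified calibrators and controls will look normal.

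Both aliquots will therefore give near-background absorbance, probably reading above the top calibrator (over 120 μg/L after correction), and no meaningful activity can be calculated. Neutralise the supernatants and treat the calibrators identically, or omit the acid, to obtain about 2 and 8 μg/L and an activity of 6 μg/L/h.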